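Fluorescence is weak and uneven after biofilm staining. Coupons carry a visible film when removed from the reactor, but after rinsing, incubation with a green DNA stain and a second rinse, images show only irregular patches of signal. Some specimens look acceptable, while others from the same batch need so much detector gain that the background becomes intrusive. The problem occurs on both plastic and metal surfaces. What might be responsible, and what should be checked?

The likeliest cause is biofilm detaching during the rinses, which would explain the variation within a batch on both materials. Photograph a coupon after each step, then stain it with 0.1% crystal violet after imaging. Bare areas indicate loss, while retained film in the dark areas points to staining or optics.

- If film is being lost, keep coupons submerged and exchange liquid slowly at the well wall, since passing through an air interface strips biomass. If viability is not needed, fix in 4% formaldehyde for 30 minutes before rinsing.
- If film remains but is dim, thick growth may be depleting the dye, or the surface may be drying. For SYTO 9, try a fresh 5 µM solution in saline for 30 minutes in the dark, covering the coupon fully. Check that your dye enters intact cells, as SYTOX Green does not.
- If bright areas shift as you focus, the coupon is tilted or the film uneven. Mount it flat and collect z stacks.
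- If retained film stays dark with more dye, it may be mostly matrix or mineral deposit. Examine a scraping by phase contrast.

For the next run, compare your usual method with a coupon stained and imaged submerged without rinsing, since SYTO dyes fluoresce little until bound. Include a stained sterile coupon of each material to identify surface background.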